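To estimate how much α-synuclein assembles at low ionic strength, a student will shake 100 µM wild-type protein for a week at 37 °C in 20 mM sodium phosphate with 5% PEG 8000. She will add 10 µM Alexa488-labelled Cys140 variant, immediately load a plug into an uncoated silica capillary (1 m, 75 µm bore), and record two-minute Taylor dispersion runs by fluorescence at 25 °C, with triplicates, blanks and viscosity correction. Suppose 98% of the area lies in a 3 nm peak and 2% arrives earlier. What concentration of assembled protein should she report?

The obvious reading is that the 3 nm peak is monomer and the early signal is material too large to diffuse across the capillary during the run. Taking 2% of 100 µM would then give about 2 µM assembled protein, in monomer equivalents.

That calculation requires the labelled protein to be distributed between monomer and assemblies in the same proportion as the wild-type protein, because only the label is detected. Here the assemblies have a week to form without any label, and the labelled monomer meets them only minutes before detection. Small, liquid-like clusters might exchange subunits that quickly. However, a week of shaking at 37 °C with a crowding agent could well produce amyloid fibrils, whose buried subunits barely exchange on that timescale. The label could add to fibril ends or bind their surfaces, but this would reflect available sites and contact time more than total assembled mass.

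The error could be very large. Even if 80 µM of the wild-type protein were in fibrils, nearly all the newly added label could remain free and give the same dominant 3 nm peak. Triplicates, blanks and viscosity correction would not reveal this. The early 2% could also include aggregates from the labelled stock, which she can check by running it alone.

For a direct estimate, she should ultracentrifuge an aliquot without label, measure the protein left in the supernatant, and subtract it from the total. This gives sedimentable protein, and size-exclusion chromatography of the supernatant can reveal stable small oligomers. Alternatively, she could include the label from the start and verify that it incorporates proportionally.

She should not report an assembled concentration from these runs. They show only that about 2% of the added label, roughly 0.2 µM, travels with larger material, while the assembled wild-type protein could be far above 2 µM.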